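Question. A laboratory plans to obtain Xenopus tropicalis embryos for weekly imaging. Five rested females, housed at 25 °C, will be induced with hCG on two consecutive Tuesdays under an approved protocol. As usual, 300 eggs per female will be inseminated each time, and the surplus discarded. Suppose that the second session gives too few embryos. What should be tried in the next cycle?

Model answer. The disappointing batch would be a repeat collection from recently used donors. Poor returns in that position are readily blamed on exhaustion, yet a donor can supply undiminished numbers with a smaller share that function. A tally of the final product cannot separate these possibilities.

Since a fixed number of eggs is inseminated, a smaller clutch would cost nothing until the surplus ran out. Raising the hormone dose to get more eggs would therefore probably address the wrong quantity.

In Xenopus laevis, rested females re-induced after seven days lay about as many eggs again, while cleavage may fall to roughly two-thirds of its earlier level. That decline is unexplained and is the less secure finding, and in tropicalis it is only a lead.

Next cycle, inseminate 450 eggs per female at the second session, keeping clutches apart. Count eggs and score cleavage separately in both weeks, and include rested females fertilised with the same sperm that day. Lower cleavage confined to re-induced females over several cycles would implicate re-induction. Their own second-to-first cleavage ratio should then set the number of eggs inseminated.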